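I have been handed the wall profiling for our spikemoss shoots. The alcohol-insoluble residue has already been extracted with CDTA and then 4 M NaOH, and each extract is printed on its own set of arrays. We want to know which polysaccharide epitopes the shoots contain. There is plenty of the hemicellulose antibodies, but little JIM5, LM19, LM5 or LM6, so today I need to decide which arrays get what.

Habit says pectin belongs with CDTA, but spikemosses release homogalacturonan, galactan and arabinan epitopes mainly in NaOH. Probing CDTA alone could make me report them as absent. I will therefore give all four pectin antibodies to the NaOH arrays first, then cover CDTA as stocks allow.

Could I spare JIM5, since alkali strips the methyl esters it prefers? No, it can still detect homogalacturonan after 4 M NaOH. That varies between labs, so I will read it beside LM19, which binds unesterified homogalacturonan and should show whether JIM5 is missing any.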